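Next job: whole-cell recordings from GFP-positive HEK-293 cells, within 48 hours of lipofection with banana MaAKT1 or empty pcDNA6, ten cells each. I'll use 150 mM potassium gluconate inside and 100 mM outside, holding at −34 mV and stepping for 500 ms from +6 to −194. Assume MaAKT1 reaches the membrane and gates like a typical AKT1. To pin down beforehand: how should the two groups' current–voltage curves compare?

If I ended up with a wrong answer despite clean empty-vector cells, what would they have missed? They share the lipofection, solutions and voltage steps, so they cover native currents, and gluconate reduces chloride currents. They can't show whether overexpressing a membrane protein makes cells leakier at −194 mV. But that leak would need to reach hundreds of picoamps consistently, while a 2 GΩ seal passes only about 100 pA there. Leak is also instantaneous and roughly linear, and breakdown is erratic, so neither is likely to mimic smooth, time-dependent activation with deactivating tails.

I also wonder about missing plant CBL–CIPK partners, which can limit AKT1 activity in foreign hosts. With normal gating assumed, though, that bears on amplitude rather than curve shape.

I calculate a potassium equilibrium potential of about −10 mV, and the channels should be essentially closed at −34 mV. So I expect the curves to nearly overlap from +6 to roughly −80 mV. Beyond that, MaAKT1 cells should show strong inward rectification, with slowly activating, sustained currents reaching roughly hundreds of picoamps to nanoamps at −194 mV. Empty-vector cells should stay small and nearly linear. I'd compare end-of-pulse currents normalised to capacitance.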